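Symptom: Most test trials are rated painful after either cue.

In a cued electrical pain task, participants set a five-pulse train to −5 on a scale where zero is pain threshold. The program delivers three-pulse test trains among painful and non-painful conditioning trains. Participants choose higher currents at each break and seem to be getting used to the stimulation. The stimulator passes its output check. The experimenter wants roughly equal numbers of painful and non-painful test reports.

Try two test pulses or a calibration target of −10, and pilot within the full, unpredictable trial sequence. Both adjustments are unproven, so verify that about half the tests hurt, averaged over cues, and lengthen the painful train if it stops hurting.

A level chosen by the participant can feel much worse when imposed, enough to cancel your existing margin and more. Further self-calibration will not cure this. Nor should you wait for habituation, since pain can increase while chosen currents climb. Plot current and ratings by block, and suspect overcorrection if both rise.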